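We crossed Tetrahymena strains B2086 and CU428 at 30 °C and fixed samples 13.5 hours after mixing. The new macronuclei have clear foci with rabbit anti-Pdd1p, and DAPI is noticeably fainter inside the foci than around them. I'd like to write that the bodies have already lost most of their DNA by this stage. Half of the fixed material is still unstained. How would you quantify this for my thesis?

DAPI brightness reflects both how much DNA is present and how well it binds the dye. Pdd1p bodies look faint with DAPI yet label intensely with anti-DNA antibodies, so yours are probably DNA-rich. Hold off on claiming loss. Co-stain your remaining cells for Pdd1p and with a mouse antibody recognizing any double-stranded DNA. Compare background-corrected body-to-nucleoplasm staining ratios, expecting above 1 for the antibody and below 1 for DAPI. The evidence is qualitative, so corroborate it by in situ hybridization for a germline-limited repeat. With the mechanism unexplained, a different dye could mislead you too.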